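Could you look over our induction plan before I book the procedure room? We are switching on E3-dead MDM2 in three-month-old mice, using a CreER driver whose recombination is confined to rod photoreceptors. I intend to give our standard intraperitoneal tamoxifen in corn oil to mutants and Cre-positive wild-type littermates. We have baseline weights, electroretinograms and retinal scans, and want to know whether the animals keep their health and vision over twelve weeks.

Your measurements will arise from a drug that circulates throughout the body but switches the allele only where CreER is present. Those cells accumulate p53, while all others keep normal MDM2 function.

That distribution determines whether the route is a concern. With a body-wide driver, the intestine is primed too, and intraperitoneal tamoxifen in oil can injure it badly enough to make a survivable allele appear fatal. Matched controls miss this, and subcutaneous dosing is the remedy. Your driver acts only in rods, so the tissues near the injection are no more sensitive than those of your controls.

Go ahead and book the room. Use your approved intraperitoneal regimen for both genotypes, with normal weighing and welfare checks. Confirm switching in retinal DNA and stain sections for p53. Repeat the scans and electroretinograms at fixed intervals, with the operator blind to genotype, and finish with retinal histology. Your littermates account for tamoxifen and Cre effects on the eye, so compare the groups as you normally would.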